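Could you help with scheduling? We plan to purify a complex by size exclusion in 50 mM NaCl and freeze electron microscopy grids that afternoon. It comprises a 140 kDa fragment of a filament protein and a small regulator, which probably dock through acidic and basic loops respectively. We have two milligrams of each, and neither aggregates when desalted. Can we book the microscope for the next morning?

Your timetable assumes that a noncovalent partner stays aboard throughout purification. Separation conditions often dislodge the least secure component while the bulk of a particle looks fine. When EDTA splits ribosomes, for example, the subunits still give peaks, but the protein RPS10 has left the small one.

In your run, salt will screen the loops from each other as the column dilutes them. You could collect a handsome peak and spend the session imaging bare fragment.

Hold the booking until you have done a pilot. Even 50 mM can be tenfold too much: a functional complex may survive at 5 mM NaCl and be largely lost at 10 mM. Evidence is limited to one pair, so test yours. Allow a night to dialyse both into 20 mM HEPES, 5 mM NaCl, pH 7.2. Mix with twofold excess regulator, leave five minutes on ice, and run in that buffer. Spare regulator may adsorb to the resin, which is an acceptable cost. Book when a gel shows co-elution and native mass spectrometry, near 5 mM ammonium acetate, confirms the complex without resin.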